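Dear colleague,

What did a thriving cell have to change in order to thrive? Slow-growing mycobacteria normally die without their ESX-5 secretion system, but a leaky outer membrane lets them manage. Anyone who isolates such a mutant therefore selects an unrelated envelope defect too, and may mistake its effects for the gene's.

Or take yeast whose essential gene has been split into overlapping halves on two plasmids. They grow poorly, yet can regain the intact protein overnight without selection, probably because recombination produces faster cells. In both cases, a handicap favours whichever variant gets around it. That brings me to your project.

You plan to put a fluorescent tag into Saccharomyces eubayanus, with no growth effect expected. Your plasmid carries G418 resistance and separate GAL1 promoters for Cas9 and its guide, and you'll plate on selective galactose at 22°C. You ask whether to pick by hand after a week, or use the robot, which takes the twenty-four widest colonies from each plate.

Your handicap is nuclease expression and break repair, and the duplicated promoter offers a way around it, as the overlapping halves seem to. In S. cerevisiae, recombination between two GAL1 copies tends to give large, poorly edited colonies, probably by removing editing machinery. Unlike selection on the split-gene plasmids, G418 is unlikely to help, because the marker appears to be spared. I suspect that the robot would collect failures and leave your tagged clones behind, although your species needs its own check.

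Pick by hand. With two GAL1 promoters, favour small colonies even when the edit is harmless; with only one, size would give you no known advantage. Plate sparsely, wait until the small ones are pickable, and take twelve, along with six large ones. Record their sizes, run PCR from outside the donor arms, and sequence clean positives. If the rule carries over, the small group should hold more edits, and you can skip the large colonies next time.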